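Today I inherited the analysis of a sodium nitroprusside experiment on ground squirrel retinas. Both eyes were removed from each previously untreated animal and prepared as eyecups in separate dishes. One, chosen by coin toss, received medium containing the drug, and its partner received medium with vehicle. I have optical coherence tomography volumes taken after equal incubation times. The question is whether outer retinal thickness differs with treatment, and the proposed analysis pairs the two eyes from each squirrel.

Can I trust the partner eye as a control? The reason to doubt it would be a damaging intravitreal dose of nitroprusside in a living squirrel, where limited evidence indicates that the opposite retina can also be injured. That shrinks the difference between eyes and calls for separate control animals.

Here, the eyes were in separate dishes before either met the drug. They shared no circulation, nerves, or medium during exposure, so treating one could not harm the other. Pairing is appropriate, and it helpfully removes much of the variation between donors.

I will go ahead as proposed. With the files coded, I will measure outer retinal thickness at several corresponding locations and average them within each eyecup. For each squirrel, I will subtract the drug value from the vehicle value, then report the mean difference with its 95% confidence interval. A paired t-test will do if the differences are roughly normal. The sample size is the number of donors, and the conclusion will apply to isolated tissue over this incubation period.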